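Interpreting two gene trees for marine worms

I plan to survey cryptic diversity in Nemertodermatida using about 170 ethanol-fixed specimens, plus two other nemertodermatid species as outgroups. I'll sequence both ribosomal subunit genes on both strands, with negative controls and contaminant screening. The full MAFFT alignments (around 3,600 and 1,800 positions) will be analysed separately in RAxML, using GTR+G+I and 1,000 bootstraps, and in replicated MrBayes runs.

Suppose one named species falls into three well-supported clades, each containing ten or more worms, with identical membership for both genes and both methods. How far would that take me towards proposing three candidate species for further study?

The first consideration is how much independent evidence two trees provide. The small and large subunit genes lie a few kilobases apart in the same tandem repeat, are inherited together and are homogenised by concerted evolution. The roughly 5,400 positions therefore represent effectively one locus. Agreement between genes and methods guards against sequencing and analytical errors, but cannot show that the rest of the genome divides the same way.

Could the clades then be variants within one interbreeding population? As a rough illustration, 0.5% divergence would mean 27 differences, ample for strong support. Ribosomal genes accumulate substitutions slowly compared with the rate at which interbreeding mixes repeat types. If three equally common variants coexisted under random mating, about two thirds of worms would carry two types and show double peaks. Thirty or more worms with clean, clade-specific sequences would argue strongly against that, although geographically separated populations of one species remain possible.

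Saturation is a smaller concern. Variable regions may align poorly against distant outgroups and shift the root, but at ingroup distances of a few percent or less, repeated substitutions are unlikely to manufacture three matching groups. Realigning without outgroups would check this.

The result would be enough to propose three candidate species, described as lineages supported by one ribosomal locus. Slow ribosomal evolution may even conceal younger species within them. Formal delimitation should add COI, unlinked nuclear markers, morphology and geography, with clades that remain distinct where they occur together providing the strongest case.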